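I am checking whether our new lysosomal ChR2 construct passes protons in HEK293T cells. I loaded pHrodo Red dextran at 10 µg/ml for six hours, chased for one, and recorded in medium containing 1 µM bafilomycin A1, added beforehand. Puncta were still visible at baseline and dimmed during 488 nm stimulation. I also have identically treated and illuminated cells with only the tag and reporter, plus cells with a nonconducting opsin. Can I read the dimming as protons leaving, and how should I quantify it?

Most people would normalise the traces, compare them with the controls and read the dimming as proton escape through the channel. That is the right approach here.

It can fail when V-ATPase is active, because lysosomal ChR2 then acidifies the lumen despite its proton permeability. Your medium contains bafilomycin, so the pump is blocked, and opening the channel should simply let the remaining gradient run down. Keep your construct and proceed.

1. Outline the labelled lysosomes in each cell and choose a nearby background region. Follow the puncta so that movement or focus drift does not count as dimming.
2. Subtract background in every frame to obtain F. Average the prestimulation frames to obtain F0, and plot F/F0 against time.
3. Treat a fall as rising pH, since pHrodo is brighter in acid. It is a suitable reporter here because imaging pHluorin would activate ChR2.
4. Process the tag-and-reporter cells in the same way. They should stay essentially flat over the recording, which shows that bleaching and drug-induced drift do not explain the response. In future recordings, use the lowest laser power that gives a clear response with flat controls.
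5. Check the nonconducting opsin. If it also stays flat, the response depends on ion flow.
6. Choose one time window after light onset, average F/F0 within it, and summarise by independent experiment. Compare the construct with both controls over that same window.

If the dimming is specific to your construct, report that illumination alkalinises bafilomycin-treated lysosomes, consistent with proton efflux through ChR2. Its size will depend on how much acidity remained at baseline, so keep the pretreatment time consistent. Give the result as relative fluorescence unless you calibrate the dye, and state the recording conditions with it.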